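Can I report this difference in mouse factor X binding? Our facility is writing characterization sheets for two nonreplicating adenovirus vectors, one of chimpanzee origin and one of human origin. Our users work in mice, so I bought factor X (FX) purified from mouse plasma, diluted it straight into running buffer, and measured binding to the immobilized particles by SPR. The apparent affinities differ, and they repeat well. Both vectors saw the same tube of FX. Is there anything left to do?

Reporting now could pass off a reagent artifact as an affinity difference. FX from plasma can contain active factor Xa, and only certain adenovirus types are disturbed by it. A single tube can thus skew one vector's curves, spare the other's, and do so every time.

Keep the mouse protein, since affinity depends on species, but pretreat it for both vectors. Add GGACK to a final 125 µM and hold it on ice for half an hour. This covalently blocks Xa's active site and leaves FX's hexon-binding Gla domain alone. Next, dialyze FX and vectors separately at 4°C into 10 mM HEPES (pH 7.4), 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂. Recheck the FX concentration, test for residual activity with a chromogenic Xa substrate, and measure on newly immobilized particles.

The warning is anecdotal, so I cannot say whether your values will move, or which way. To find out, give each vector two unused surfaces, one for inhibited FX and one for mock-treated FX.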